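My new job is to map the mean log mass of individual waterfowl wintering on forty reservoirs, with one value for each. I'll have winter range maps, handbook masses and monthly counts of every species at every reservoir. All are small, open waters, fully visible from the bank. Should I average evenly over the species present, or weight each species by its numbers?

Weighting makes me pause, because an average can get worse when its weights are poor substitutes for the real ones. That happens in bird trait maps weighted by population divided by range area. Local abundance is often barely related to the trait, leaving little bias to fix, and the borrowed densities probably favour the wrong species.

But that failure needs a gap between the weights and the numbers actually present. Mine will be direct counts of visible birds, in the right season, at every place I'm describing. Nothing is being spread across a range, and the mean over those individuals is the very quantity requested.

I'll weight by numbers. For each reservoir I'll calculate Σnt/Σn, with n the species' mean monthly count and t its log mass, and map that.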